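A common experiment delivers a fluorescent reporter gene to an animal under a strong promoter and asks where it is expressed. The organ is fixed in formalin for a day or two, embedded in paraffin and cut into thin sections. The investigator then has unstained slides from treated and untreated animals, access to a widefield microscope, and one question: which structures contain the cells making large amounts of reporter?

The procedure follows from what happens to the protein. Roughly,

observed brightness = background + (original reporter brightness × fraction surviving).

Formalin, solvents and hot wax reduce the surviving fraction. Going straight to antibodies treats it as zero, yet a small fraction of a very bright signal can still exceed background. Thus abundant TagGFP2 and mScarlet can remain visible in mouse lung after two days in formalin and paraffin embedding.

Heat-based antigen retrieval may destroy that remainder. Immunostaining also takes about two days, against an hour for direct viewing. It follows that you should look first, with minimal handling.

1. Since background must be known, include a reporter-negative section. Reserve adjacent sample sections.
2. To remove wax, warm the slides at about 60°C just until it melts, then give two 3-minute xylene changes.
3. To return the tissue to water, use 95% ethanol, 75% ethanol and distilled water for about 3 minutes each.
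4. To preserve the signal, mount directly in aqueous antifade with DAPI, omitting retrieval, blocking and antibodies.
5. Locate the anatomy with DAPI and promptly image the reporter, using FITC filters for TagGFP2.
6. Expose just below saturation in the brightest cells, and apply identical settings to the control.
7. Accept cell-shaped signal clearly above matching control structures. Treat objects bright in both green and red as probable autofluorescence.

The equation also shows the limits. A cell with little reporter may sink into background, so immunostain an adjacent section when signal is weak, absent or doubtful, or when dim cells matter.

Finally, the surviving fraction is unknown and may approach zero even with strong expression. The evidence is qualitative, and laboratories differ in their results with other reporters and tissues. Test your conditions on a known positive sample by comparing native signal with an immunostained neighboring section.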